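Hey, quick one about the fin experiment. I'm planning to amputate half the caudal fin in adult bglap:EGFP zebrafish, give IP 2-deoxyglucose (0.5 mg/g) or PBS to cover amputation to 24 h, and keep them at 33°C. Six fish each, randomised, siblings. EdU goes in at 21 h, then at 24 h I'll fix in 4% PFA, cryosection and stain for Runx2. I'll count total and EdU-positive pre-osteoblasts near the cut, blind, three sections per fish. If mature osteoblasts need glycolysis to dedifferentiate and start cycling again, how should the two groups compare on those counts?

Your groups share background, injury, injection and temperature, so the main question is what else 2-deoxyglucose changes. It could kill pre-osteoblasts, which would also lower your counts. To explain a substantial deficit, though, it would have to remove a sizeable share of them within a day. Partial, competitive inhibition of glycolysis in a fish that tolerates the dose is more likely to stall cells than kill them on that scale. Death alone also wouldn't necessarily lower the EdU-positive fraction among survivors. TUNEL on spare sections would check this cheaply, but I wouldn't expect it to change the reading.

The other thing that might not cancel is cell identity. Runx2 isn't exclusive to pre-osteoblasts, and EGFP persists after bglap switches off, so arrested mature cells could be counted alongside dedifferentiated ones. That would tend to shrink the difference rather than create it. Use the same Runx2 and EGFP thresholds and the same distance from the cut in both groups.

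If your hypothesis holds, the 2-deoxyglucose fish should have fewer pre-osteoblasts near the cut and markedly fewer EdU-positive ones, with a lower EdU-positive fraction too. At 33°C, controls should already be accumulating these cells and entering S phase by 21–24 h, so your window is suitable. I'd expect the proportional drop to be larger for EdU than for total number, and neither to reach zero, because inhibition is incomplete and resident progenitors also contribute. That result would support your hypothesis, although systemic treatment won't show that the requirement lies within the osteoblasts themselves.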